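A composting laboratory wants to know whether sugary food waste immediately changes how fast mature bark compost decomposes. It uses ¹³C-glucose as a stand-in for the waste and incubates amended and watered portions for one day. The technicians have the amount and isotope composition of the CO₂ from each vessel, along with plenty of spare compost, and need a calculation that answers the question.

The CO₂ mixes two sources, so, with A as atom% ¹³C, mass balance gives:

Compost CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts only respired carbon. Organisms living on sugar may exhale less compost carbon while digesting more compost for nitrogen, so a second balance is needed.

Ammonium-N, M, is produced at rate p and consumed at rate c, giving dM/dt = p − c. Concentration alone therefore cannot reveal p. Label the pool to ¹⁵N atom% excess E. Consumption leaves E unchanged, whereas production dilutes it, so dE/dt = −pE/M. Assuming constant rates and no returning label, integration yields:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

To obtain these quantities, mix about 3 mg N/kg as ¹⁵NH₄Cl into amended and control portions run beside the gas vessels. Analyse KCl extracts from 0, 4 and 24 hours, comparing intervals to check constancy.

Express both fluxes as amended minus control. If p rises while compost CO₂ falls, the fluxes have decoupled and slower decomposition cannot be inferred. The limited evidence concerns forest soil, so pilot this in compost.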